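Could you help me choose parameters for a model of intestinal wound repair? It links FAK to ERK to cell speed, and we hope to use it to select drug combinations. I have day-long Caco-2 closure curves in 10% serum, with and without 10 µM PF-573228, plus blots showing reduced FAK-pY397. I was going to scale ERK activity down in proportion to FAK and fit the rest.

A quick fit could give the ERK response the wrong sign and carry that error into every combination you rank. Treated Caco-2 cells can slow down and lose FAK phosphorylation while phospho-ERK climbs within an hour and remains high at 24 hours. Because other systems give reductions or no response, measure yours before fitting. Blot both kinases at those two times under your closure conditions, and normalize phospho/total values to vehicle at each time. Let modeled ERK exceed baseline, and do not force speed to track it.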